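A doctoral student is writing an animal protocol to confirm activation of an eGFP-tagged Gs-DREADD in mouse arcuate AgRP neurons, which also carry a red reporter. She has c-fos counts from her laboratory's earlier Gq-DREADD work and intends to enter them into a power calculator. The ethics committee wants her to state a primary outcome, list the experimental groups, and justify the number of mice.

**1. What should her primary outcome be, and why?**

She should measure phosphorylated CREB (pCREB), scoring each mouse as 100 × (pCREB-positive reporter cells) / (all reporter cells). In these neurons, Gs can increase pCREB and feeding with no detectable c-fos response, even though CREB helps regulate Fos. Gq induces c-fos without a detectable pCREB response. Her old counts could thus overstate the expected c-fos difference by tens of percentage points, and a functioning receptor would appear to have failed. She should keep c-fos secondary, expect a difference near zero, and never use it to exclude mice.

**2. Which groups does she need, and how large should they be?**

She needs receptor-expressing mice given CNO at 1 mg/kg intraperitoneally, receptor-expressing mice given saline, and reporter-only mice given CNO. All should be freely fed, injected early in the light phase, and perfused after two hours. Fasting elevates pCREB, so separate mice fasted for 20 hours serve as its positive control. Gq-DREADD mice given CNO do the same for c-fos. She should confirm expression with an anti-GFP antibody, since native fluorescence may be invisible.

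From a pilot, she estimates the pCREB difference, Δ, and between-mouse standard deviation, σ. For 80% power at two-sided α = 0.05, each group needs about 16(σ/Δ)² + 1 mice. If Δ were twice σ, that would mean five.

**3. How can she corroborate a rise in pCREB alone?**

At two hours, she should expect hypothalamic Agrp mRNA to rise two- to threefold and Klf4 by about half, with little change in Npy. In separate mice, she should record intake for 72 hours after 1 μg of intracerebroventricular CNO, expecting about three days of extra eating. Evidence for absent c-fos is sparse and may not extend to other times or expression levels. She can call it unchanged only if her own confidence interval falls within a prespecified margin.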